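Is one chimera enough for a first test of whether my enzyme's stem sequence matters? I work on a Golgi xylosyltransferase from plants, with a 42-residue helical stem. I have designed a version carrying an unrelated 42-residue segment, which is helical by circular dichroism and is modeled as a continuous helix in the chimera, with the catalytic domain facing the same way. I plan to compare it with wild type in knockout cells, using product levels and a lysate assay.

Yes, go ahead with that design. Equal residue counts are a poor control when a helical stem is replaced by a flexible glycine-serine linker. Reach per residue then changes from about 1.5 Å to as much as 3.5 Å, and a linker about half as long may outperform the matched one. That experiment calls for several lengths.

You are exchanging one helix for another. Both should span about 42 × 1.5 Å, or 63 Å, so matching the count really does match the length. Halving your insert would just pull the catalytic domain toward the membrane.

Run the chimera, wild type and empty vector together. Measure cellular product and divide lysate activity by the amount of enzyme, including cleaved species likely to retain the complete catalytic domain. Confirm Golgi localization, as you would for any chimera.

Wild-type performance would show that the native sequence is not needed for activity in your system. A defect would justify smaller swaps to locate the responsible region, with retention in the endoplasmic reticulum pointing toward folding or trafficking.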